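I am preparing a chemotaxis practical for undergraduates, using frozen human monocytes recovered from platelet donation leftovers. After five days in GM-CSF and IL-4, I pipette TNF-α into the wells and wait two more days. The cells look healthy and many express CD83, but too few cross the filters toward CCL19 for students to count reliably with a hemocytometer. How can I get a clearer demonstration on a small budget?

The natural first move is to add more TNF-α, but that leaves IL-4 holding down CCR7, which the cells need to sense CCL19. Even 1 ng/mL interferes, so removal must be thorough. On day five, gather floating and settled cells, centrifuge, and rinse two or three times with full tubes of unsupplemented RPMI. Replate for 48 hours in RPMI plus 10% serum, 20 ng/mL TNF-α and 1000 U/mL GM-CSF, leaving IL-4 out. The evidence is narrow and donors vary, so rehearse with washed and unwashed cells before class.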